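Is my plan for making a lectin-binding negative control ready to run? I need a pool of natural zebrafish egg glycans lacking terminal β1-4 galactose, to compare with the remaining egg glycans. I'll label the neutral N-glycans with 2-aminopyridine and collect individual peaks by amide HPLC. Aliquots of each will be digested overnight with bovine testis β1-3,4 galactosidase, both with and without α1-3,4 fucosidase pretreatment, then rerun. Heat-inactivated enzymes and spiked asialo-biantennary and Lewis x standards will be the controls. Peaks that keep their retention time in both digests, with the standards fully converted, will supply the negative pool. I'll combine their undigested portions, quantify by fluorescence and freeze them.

The pool is defined by a failure to shift, so everything depends on whether resistance to digestion means that terminal galactose is absent. Heat-inactivated enzymes control for handling, and the spiked standards expose inactive enzyme or inhibition by the sample. Amide HPLC should readily resolve the loss of a hexose.

What do those standards represent? They are familiar mammalian structures, in which galactose is attached to GlcNAc. Fucose on that GlcNAc hinders the galactosidase, and pretreatment solves the problem for ordinary Lewis x because the fucosidase can reach its target.

Is that still true of zebrafish eggs? Their glycans include antennae with an additional galactose on the Lewis x unit, giving Galβ1-4Galβ1-4(Fucα1-3)GlcNAc. The outer residue is exactly the terminal β1-4 galactose you want to exclude, but it sits on another galactose beside a fucosylated branch. The galactosidase may remove it poorly, and the extension may also prevent the fucosidase from acting. Neither standard tests that arrangement.

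Such a glycan could therefore keep its retention time in both digests while both standards convert completely. Restricting the work to neutral glycans excludes sialylated forms but leaves this one in. I cannot be sure that it would resist your enzyme preparations, but if it did, your negative control would contain the very feature it is meant to lack, and real lectin specificity could look like background binding. Longer digestion would not make an unchanged peak any more conclusive.

Run the labelling, fractionation and digests, but add mass spectrometry with fragmentation on each unshifted peak before combining anything. Admit peaks whose spectra support oligomannose, paucimannose or GlcNAc-terminated structures. Withhold any with hexose on an antennary HexNAc, particularly a fragment containing two hexoses, one HexNAc and one fucose, and leave mixed or ambiguous peaks out of both comparison pools. Then quantify and freeze the positively identified fractions as your negative control.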